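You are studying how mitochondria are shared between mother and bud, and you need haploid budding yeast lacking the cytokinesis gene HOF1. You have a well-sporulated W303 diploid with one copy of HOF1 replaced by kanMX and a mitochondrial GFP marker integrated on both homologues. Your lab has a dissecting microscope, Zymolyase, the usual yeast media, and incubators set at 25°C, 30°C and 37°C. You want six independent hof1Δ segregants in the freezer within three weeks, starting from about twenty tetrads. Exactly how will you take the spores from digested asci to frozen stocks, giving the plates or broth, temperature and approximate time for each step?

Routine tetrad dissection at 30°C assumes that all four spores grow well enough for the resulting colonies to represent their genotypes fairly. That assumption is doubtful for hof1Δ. What if the mutant spores fail even in the coolest incubator? Cooling eases a temperature-sensitive defect, but trusting 25°C alone takes for granted that the plate makes no difference. Nothing in the genotype warns otherwise, and rich medium would seem kindest. The exception is known only from limited experimental evidence on this mutant, and its cause is unexplained: W303 hof1Δ spores tend to die on YPD even at 25°C, whereas most form small colonies on synthetic glucose medium. Survivors also grow very poorly on YPD. A few tetrads dissected on each medium would reveal the difference. Twenty tetrads hold about forty deletion spores, ample on the right plates.

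Since YPD risks losing every mutant, use fully supplemented synthetic glucose medium at 25°C throughout. Digest with Zymolyase for about ten minutes, dissect, and grow 4–7 days. Identify deletants by colony PCR, taking six small ones from different tetrads, since unusually large ones may carry suppressors. Patch on synthetic plates for 3–4 days, grow in synthetic broth for about two days, and freeze in 15% glycerol at −80°C.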